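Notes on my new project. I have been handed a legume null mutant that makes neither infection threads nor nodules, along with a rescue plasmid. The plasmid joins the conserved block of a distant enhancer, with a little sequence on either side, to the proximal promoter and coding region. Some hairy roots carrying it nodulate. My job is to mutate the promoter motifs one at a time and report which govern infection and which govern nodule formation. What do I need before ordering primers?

Every phenotype I score will come from two changes together: the motif I mutate and the native DNA left out of the plasmid. If the trimmed enhancer barely supports nodulation, losing a merely helpful motif could abolish nodules, and I would wrongly call it essential.

So my first primers should amplify several kilobases around the enhancer. For Lotus NIN, I would take about 5 kb, comprising the 472-bp cytokinin-element core, 2.4 kb upstream and 2.2 kb downstream. That length lets nodules form without the Cyclops-binding element, whereas 1 kb does not. The evidence comes from one locus, so I must compare short and long versions at mine.

I will score the fraction of transgenic root systems showing each process, then build my mutations on the version closest to wild type for both. Good thread rescue could hide poor nodule rescue. Using fluorescent rhizobia and sections, I will also subtract infected from total nodules to detect organogenesis without infection.

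Any mutation that removes both processes gets retested with more flank. Claims of absolute necessity can wait until I have edited the native site.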